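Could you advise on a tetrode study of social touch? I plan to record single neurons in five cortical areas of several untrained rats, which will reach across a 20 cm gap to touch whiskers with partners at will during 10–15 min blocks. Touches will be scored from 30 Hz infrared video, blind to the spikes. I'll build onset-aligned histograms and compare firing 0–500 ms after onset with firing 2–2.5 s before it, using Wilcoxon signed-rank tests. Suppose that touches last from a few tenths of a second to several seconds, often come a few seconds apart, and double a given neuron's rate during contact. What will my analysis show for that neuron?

Imagine we end up reporting a weak response despite accurate scoring and clean spikes. Where could the doubling have gone? Let's look at the baseline. With touches a few seconds apart and some lasting seconds, the window 2–2.5 s before onset will often contain the previous touch. Blind scoring can't prevent that.

Short touches also end before our 500 ms response window does. That loss is smaller, and the 33 ms video frames matter less still. As a rough example, suppose contact fills 30% of baseline time and 85% of response time. We measure 1.85 times the resting rate against 1.3 times, so a true doubling looks like a 1.4-fold rise. Pairs with contact in both windows show almost no difference, which weakens the Wilcoxon test.

We should therefore expect a real but understated increase, with an elevated pre-onset histogram and a decay that reflects touches ending, which could be mistaken for adaptation. A well-sampled neuron will probably still reach significance, while a sparsely firing one may not. To recover the doubling, we should score offsets too, use only contact-free baselines, and divide spikes during contact by actual contact time, or fit a regression with touch marked on and off.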